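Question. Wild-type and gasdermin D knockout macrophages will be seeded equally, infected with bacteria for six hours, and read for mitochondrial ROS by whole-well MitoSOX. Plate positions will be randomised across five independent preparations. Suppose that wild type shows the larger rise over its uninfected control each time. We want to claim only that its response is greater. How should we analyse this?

Model answer. Edge effects are an obvious concern, but randomisation keeps them from consistently favouring either genotype.

More relevant is that one group preferentially loses the cells supplying its signal. Injury that silences cells makes their group read low. Here wild-type cells rupture while knockouts persist, which can erase a real wild-type excess. Equal readings would therefore need a comparison with and without 5 mM glycine, which blocks rupture but spares gasdermin pores, with matched lactate dehydrogenase release confirming protection.

However, the supposed result runs against that bias. Losing wild-type cells can shrink their lead but cannot create it, and only its direction is claimed.

Analyse the data as usual. Subtract blanks, average technical wells, and divide by each genotype's uninfected signal. Compare the log ratios by a paired t-test, with the five preparations as replicates, and report whether wild type responds more strongly.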